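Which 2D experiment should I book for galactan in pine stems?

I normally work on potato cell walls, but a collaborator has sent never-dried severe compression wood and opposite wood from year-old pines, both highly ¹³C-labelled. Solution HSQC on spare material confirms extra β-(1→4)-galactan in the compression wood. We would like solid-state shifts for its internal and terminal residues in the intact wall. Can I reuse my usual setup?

The usual fast-recycled direct-polarisation INADEQUATE relies on mobility, but compression-wood galactan is rather rigid and disordered even undried, leaving broad, incomplete correlations. Book CP-PDSD (cross-polarisation proton-driven spin diffusion) with 30 ms mixing, run identically on both woods. Extract the galactose C4 slices at 78.5 ppm (4-linked) and 69.5 ppm (terminal). To reduce the overlapping cellulose, calculate compression slice − k × opposite slice, first choosing k to match the 89 ppm cellulose peak. Read each residue's shifts from peaks that remain stable when you adjust k. Use this for assignment only, since opposite wood contains galactan too.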